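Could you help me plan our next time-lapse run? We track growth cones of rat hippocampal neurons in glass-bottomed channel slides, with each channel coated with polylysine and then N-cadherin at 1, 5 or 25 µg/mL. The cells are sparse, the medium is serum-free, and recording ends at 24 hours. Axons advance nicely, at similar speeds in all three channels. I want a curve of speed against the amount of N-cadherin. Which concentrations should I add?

Axons grow on glass even without your coating, apparently on proteins the cells shed. That can happen within one serum-free day and hide N-cadherin's contribution. Adding concentrations or dropping polylysine leaves this background in place, so I would change the channel floor.

1. Obtain glass with hexagonal arrays of 5 nm gold dots, spaced about 30 to 140 nm apart, and verify them by electron microscopy.
2. Passivate between the dots with polyethylene glycol (PEG) silane. This matters most, because it removes the competing foothold.
3. Add a thiol-nitrilotriacetic acid linker and load it with nickel.
4. Bind ectodomain, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes, then plate.
5. Plot speed and attachment separately against molecules per µm², calculated as 1.155 × 10⁶/d² for spacing d in nanometers, assuming one protein per dot.

Background growth differs among laboratories, so film a bare-glass channel to see yours. Include laminin as a positive control, and require a PEG-only channel to stay essentially empty through the last frame.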